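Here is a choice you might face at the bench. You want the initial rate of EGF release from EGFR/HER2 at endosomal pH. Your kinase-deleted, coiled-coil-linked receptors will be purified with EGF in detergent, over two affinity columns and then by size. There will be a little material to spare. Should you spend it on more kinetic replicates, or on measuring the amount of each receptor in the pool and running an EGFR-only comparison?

A release signal is the sum of ligand leaving every complex in the tube. You might think two affinity columns leave only one kind of complex, but put such a sample in the electron microscope and something like half the dimers can be EGFR paired with EGFR. More replicates would just give you a more precise rate for whatever mixture you have.

Now, the proportion on a grid need not be the proportion in your tube. Use quantitative mass spectrometry to find R, the molar ratio of EGFR to HER2. When only homodimer and heterodimer are present, the heterodimer fraction, f, is 2/(R + 1). A ratio of one means essentially all heterodimer. A ratio of two means only two thirds, although both bands would look healthy on a gel.

Next, measure the EGFR homodimer at the same pH, in the same detergent, and put both rates on a per-dimer basis. Taking the species as independent, subtract (1 − f) times the homodimer rate from the observed rate, and divide by f. Spend your spare material on the second option.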